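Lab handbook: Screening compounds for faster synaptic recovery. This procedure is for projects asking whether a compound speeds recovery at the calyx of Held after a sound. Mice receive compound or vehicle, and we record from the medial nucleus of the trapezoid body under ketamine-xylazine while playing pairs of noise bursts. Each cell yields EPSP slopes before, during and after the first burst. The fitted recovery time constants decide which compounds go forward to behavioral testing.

1. Order C57BL/6J mice for recording at 30–60 days. Fitting recovery requires depression, and 129S2 × C57BL/6J hybrids show very little, probably because their roughly doubled spontaneous firing depresses the synapse beforehand.
2. Count each cell's spikes in silence. Cells under 20 Hz lose about 40% of their strength during sound, giving the clearest recovery.
3. Compare treatments within that group, checking that rates match. A compound that raises spontaneous firing can appear to protect the synapse.
4. Confirm depression in vehicle animals first, because support for the strain difference is limited.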